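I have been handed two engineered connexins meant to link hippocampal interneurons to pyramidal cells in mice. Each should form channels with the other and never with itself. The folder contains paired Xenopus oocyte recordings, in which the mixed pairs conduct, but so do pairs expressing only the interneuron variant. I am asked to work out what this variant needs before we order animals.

Before changing any residues, I need mammalian data. A connexin can self-couple in oocytes yet show no detectable self-coupling in mammalian cells, so I might be repairing a usable protein. That precedent is just one variant, and mine could really leak. I will dual-patch HEK cells lacking Cx43 and Cx45, comparing both self-pairings and the mixed pairing with untransfected knockout pairs. If only the mixed pairing conducts, and the uncertainty excludes leakage that would matter in hippocampus, I will keep the design. If self-coupling persists there, I will redesign.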